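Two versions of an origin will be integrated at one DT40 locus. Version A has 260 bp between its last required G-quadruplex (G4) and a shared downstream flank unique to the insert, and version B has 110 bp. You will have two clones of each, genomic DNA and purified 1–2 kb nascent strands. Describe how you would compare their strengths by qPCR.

Model answer. The most convenient landmark, the flank, lies at different distances from the object of interest. Observations tied to such a landmark cover different territory, which is easily misread as a real change. Similarly, a growing pig's skull shifts relative to its brain, so an imaging window loses sight of labelled cells that are still there.

A common flank amplicon would sit 150 bp nearer the G4 in B, higher on the nascent-strand peak, and exaggerate B's strength.

Distance must be matched, even at the cost of different primers, because the sparse evidence available shows roughly twofold changes within 200 bp despite long strands. Counting from the G4's 3′ end, I would centre amplicons at 330 bp, which is 70 bp into the flank for A and 220 bp for B. I would calibrate each on its line's genomic DNA, normalise to a strong endogenous origin and measure background 5 kb away. Finally, I would run both pairs on both versions, withholding any single-amplicon ranking if the profile appeared shifted or broadened.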